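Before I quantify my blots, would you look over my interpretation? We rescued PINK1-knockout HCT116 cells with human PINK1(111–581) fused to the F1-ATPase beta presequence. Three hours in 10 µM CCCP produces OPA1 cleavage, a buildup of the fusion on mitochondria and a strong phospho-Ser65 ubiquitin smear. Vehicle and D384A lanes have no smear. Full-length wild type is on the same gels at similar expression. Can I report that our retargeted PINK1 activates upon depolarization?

Yes, your interpretation is sound. Retargeted PINK1 can accumulate without detectable activity when a direct outer membrane anchor bypasses the TOM import complex. Activation also fails when a truncation cuts into the predicted helix that starts at Ile111 and packs against the C-terminal extension. Your F1-ATPase beta presequence delivers the protein through TOM and supports activation, and your fragment retains the whole helix. Neither concern applies.

Go ahead with ordinary densitometry. Choose unsaturated exposures, measure the same span of the smear in every lane, and subtract background. Divide by your mitochondrial loading control, then by the value for CCCP-treated wild type on that gel. Quantify the PINK1 band the same way, and show both measurements for each independent experiment.

OPA1 cleavage supports successful depolarization, while the empty D384A lanes tie the smear to PINK1 kinase activity. Experience with retargeted PINK1 is mixed across labs, so check the size of your response against your own wild-type lanes and state the cell background. You can then report depolarization-dependent activation as planned.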